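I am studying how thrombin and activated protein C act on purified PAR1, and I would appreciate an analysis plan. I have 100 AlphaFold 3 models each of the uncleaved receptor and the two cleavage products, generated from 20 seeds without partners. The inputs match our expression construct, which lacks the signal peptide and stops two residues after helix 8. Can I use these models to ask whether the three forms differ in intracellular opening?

Yes, you can analyze the ensembles you already have. Partner-free predictions can mislead when the input includes a long, disordered C-terminal tail, which AlphaFold 3 may fold into the effector cavity as a stand-in for G protein or arrestin. The helices can then be biased open, and a fresh prediction without the tail is needed. Your sequences stop two residues after helix 8, leaving no tail to reach that cavity, so proceed with the ordinary comparison.

1. Check that the transmembrane bundle and helix 8 are properly folded and that the residues you will measure are confidently placed.

2. In every model, measure the Cα separation of 3.50 and 6.36 and that of 5.58 and 8.47, using generic numbering. Add two distances spanning the ligand pocket.

3. Draw one two-dimensional histogram for the intracellular pair and another for the pocket pair. Use identical axes for all three forms, and mark experimental active and inactive structures.

4. Score whether each model's N-terminus lies in the ligand pocket. Include the uncleaved receptor, whose N-terminus can partly dock, and see whether docking accompanies opening.

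5. Compare the position and spread of the distributions. A shift seen across many seeds deserves more attention than one striking model. If all three forms look alike, remember that the predictor may favor a state familiar from its training data.

6. Test any predicted difference, for example by following a conformational sensor in your purified protein after adding each protease.

Report the outcome as a structural hypothesis about the cleavage products. The share of models that are open describes the predictor's sampling, so it cannot be converted into an equilibrium constant or a level of signaling.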